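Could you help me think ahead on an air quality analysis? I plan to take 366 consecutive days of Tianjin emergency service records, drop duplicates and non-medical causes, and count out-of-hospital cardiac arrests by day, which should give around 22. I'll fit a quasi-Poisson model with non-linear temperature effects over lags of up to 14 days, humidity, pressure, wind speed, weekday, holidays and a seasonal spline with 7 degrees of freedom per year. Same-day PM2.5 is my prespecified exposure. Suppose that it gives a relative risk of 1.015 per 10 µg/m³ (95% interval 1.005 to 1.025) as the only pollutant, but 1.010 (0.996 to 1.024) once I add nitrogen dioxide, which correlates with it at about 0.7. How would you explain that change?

A two-pollutant regression estimates the PM2.5 effect using only the variation that nitrogen dioxide does not share. At a correlation of 0.7, about half the variance is shared, so the standard error grows by roughly 1.4 times. That matches your intervals, whose half-width goes from 0.010 to 0.014.

Could leftover correlation between neighbouring days have made the first interval misleadingly narrow? Arrests are separate events, and your seasonal and weather terms remove most of what links successive counts. The standard error would need to be about 50% larger to erase that association, which is implausible with weak residual correlation. It would also affect both models similarly, so it does not explain their difference.

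The change reflects overlap between the pollutants. Precision falls, and the estimate drops by a third because nitrogen dioxide takes some of their shared association, plausibly from common combustion sources and stagnant air. Report 1.015 as your prespecified result and 1.010 as a sensitivity analysis. PM2.5 is associated with arrests, but these data cannot cleanly separate its contribution from nitrogen dioxide's.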